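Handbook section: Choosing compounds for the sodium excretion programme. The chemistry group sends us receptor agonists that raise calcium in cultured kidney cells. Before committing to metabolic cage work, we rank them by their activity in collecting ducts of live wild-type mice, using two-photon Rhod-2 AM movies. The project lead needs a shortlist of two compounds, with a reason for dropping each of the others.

1. Infuse 100–200 µM dye by distal tubular or interstitial micropuncture, then wait 30 minutes. Subcapsular delivery, even with sulfinpyrazone, stains proximal tubules while largely missing ducts, making good compounds look inactive.
2. Require ducts to be brighter than uninjected tissue, because support for this loading route is only qualitative.
3. Match baseline and treatment durations, since flowing ducts can spike about threefold unaided and flatter an inactive compound.
4. Rank by vehicle-corrected changes in mean F/F₀ and spike frequency per mouse. Patchy loading makes responder percentages unreliable.
5. Confirm an ATP response before rejecting any compound.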